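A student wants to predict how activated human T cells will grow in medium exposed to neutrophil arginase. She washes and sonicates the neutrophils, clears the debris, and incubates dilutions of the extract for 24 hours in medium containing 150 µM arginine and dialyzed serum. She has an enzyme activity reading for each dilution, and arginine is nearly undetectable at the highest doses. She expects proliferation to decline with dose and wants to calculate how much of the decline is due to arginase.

Start with what determines the counts. Let R be proliferation divided by the same donor's activated medium control. As a bookkeeping model, write R = S × F, where S is any stimulation supplied by the preparation and F is the fraction of growth that the available arginine permits.

When intact neutrophils condition medium, S rises within minutes because they release a small stimulatory factor. F falls slowly, and usually outweighs S only after about 48 to 72 hours of conditioning. A 24-hour supernatant can therefore give R above one despite high arginase activity.

This student, however, used sonicated cells, which are not expected to give that enhancement. With S near one, the model reduces to R = F. She has also measured depletion directly. Her prediction of suppression is sound, and an ordinary dose response will do.

1. Prepare each extract dilution with and without 1 mM nor-NOHA from the start of the incubation. Include untreated, inhibitor-only and arginine-free media.
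2. Record arginine when the T cells are added, since this is the supply they begin with.
3. Activate the cells for 48 hours and pulse with labeled thymidine for 16 hours.
4. Divide each count by the activated control in untreated medium to obtain R. Percent suppression is 100 × (1 − R).
5. Subtract R without inhibitor from R with inhibitor. This difference is the proliferation lost to arginase, expressed as a fraction of control.
6. Confirm the attribution at a suppressive dose with a second arginase inhibitor.

The inhibited samples should lie near one, while the uninhibited samples should approach the arginine-free control as the dose increases. She can plot suppression against extract dose and remaining arginine, keeping her single 24-hour incubation.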